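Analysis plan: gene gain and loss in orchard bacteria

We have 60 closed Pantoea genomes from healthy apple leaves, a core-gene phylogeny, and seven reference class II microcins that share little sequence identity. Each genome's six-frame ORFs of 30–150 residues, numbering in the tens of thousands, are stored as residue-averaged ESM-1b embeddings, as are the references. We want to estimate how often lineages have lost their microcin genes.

Every inferred loss depends on a trustworthy absence. Cosine ranking can overlook a real family member across all references, creating losses that never happened. We will therefore build the presence table as follows.

1. We will leave embeddings unscaled and order ORFs by increasing Manhattan distance, Σ|qᵢ − xᵢ|, from each reference q. Euclidean distance is an acceptable substitute only without unit normalization, which makes it equivalent to cosine.
2. Support for this choice is narrow and differs among laboratories. We will add the references to a complete ORF set and require them to recover one another in the top five, discounting self-matches.
3. We will shortlist ORFs placed first or second by several references and separated from the rest by a gap, then inspect their double-glycine-type leaders, glycine content and neighboring export genes.
4. We will score "not detected" only after step 2 passes. Genomes with a peptidase-containing ABC exporter but no candidate will be coded as unknown.

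We will then reconstruct losses on the tree, treating the presences as predictions awaiting experiments.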